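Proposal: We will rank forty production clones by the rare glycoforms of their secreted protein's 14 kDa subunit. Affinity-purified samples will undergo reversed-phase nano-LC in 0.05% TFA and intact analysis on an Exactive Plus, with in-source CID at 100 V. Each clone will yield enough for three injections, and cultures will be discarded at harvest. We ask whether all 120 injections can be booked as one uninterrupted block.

Review: The schedule commits every sample to a method in which one untested setting must separate the analyte from an eluent additive. Being the highest available doesn't make a setting effective, since the energy that ions absorb depends on where and how they collide.

If TFA stays attached, rare glycoforms will lose signal to satellites, and satellites of common ones may be mistaken for them. The ranking would be unreliable, with nothing left to rerun.

On this model, 100 V in the source can make no difference to an adduct level of about 30%. The collision cell, in All Ion Fragmentation mode at 10 eV, gets it to about 3%, probably by transferring energy better. Neither halving TFA nor part-substituting difluoroacetic acid removes the problem.

The supporting evidence is narrow, so book a pilot day on reference protein before the block. Compare the cell on and off in triplicate, in both 0.05% TFA and 0.05% difluoroacetic acid alone, checking adducts and sialic acid loss. If the subunits separate adequately, run the clones in difluoroacetic acid at 10 eV.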